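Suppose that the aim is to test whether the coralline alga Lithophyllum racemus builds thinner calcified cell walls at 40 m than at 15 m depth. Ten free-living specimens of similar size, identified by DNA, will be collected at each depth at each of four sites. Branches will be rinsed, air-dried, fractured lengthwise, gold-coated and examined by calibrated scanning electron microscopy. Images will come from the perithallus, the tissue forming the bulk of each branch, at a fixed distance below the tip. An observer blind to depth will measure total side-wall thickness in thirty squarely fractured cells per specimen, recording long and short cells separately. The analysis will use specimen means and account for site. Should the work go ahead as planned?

Wall thickness in coralline algae varies within a single branch, so my first concern is whether the two depths would be compared on equivalent tissue. Growth bands alternate between longer, thinner-walled cells and shorter, thicker-walled ones, and a different mixture at 40 m could masquerade as thinning. Recording long and short cells separately deals with that. Slower growth at depth could also make tissue at a fixed distance below the tip older. However, the walls calcify largely as the cells form near the surface, so both samples should contain established walls.

Next I wonder about preparation. Air-drying collapses soft algal tissue, but these walls are supported by high-magnesium calcite, which does not appreciably shrink as water leaves. A gold coat adds perhaps tens of nanometres to walls on the order of a micrometre thick, and adds it equally at both depths. Neither step should create a difference.

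Fracture geometry could matter more, because an oblique break exaggerates thickness by one over the cosine of the angle. At ten degrees that is about 1.5 percent, and at twenty about 6 percent. Restricting measurements to squarely fractured cells keeps this small, while blinding prevents the observer from choosing cells to suit the hypothesis. Measuring the total wall also avoids having to distinguish its individual layers.

That leaves what the specimens represent. Similar-looking species could replace one another with depth, but DNA identification excludes that. Free-living nodules roll, though routine exchange across 25 vertical metres seems unlikely and would tend to blur a difference. Thirty cells from one plant are not independent, but using specimen means and accounting for site handles this, leaving forty specimens per depth and four local comparisons.

I am fairly confident that this design will give a sound test of whether the walls are thinner at 40 m than at 15 m. The work should go ahead as planned.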